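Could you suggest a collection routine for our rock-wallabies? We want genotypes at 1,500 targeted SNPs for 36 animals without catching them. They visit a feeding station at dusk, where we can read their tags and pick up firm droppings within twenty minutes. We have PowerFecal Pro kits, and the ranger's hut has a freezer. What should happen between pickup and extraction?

Shake each dropping on the spot in 800 µL of CD1, washing its whole surface without breaking it. Discard the dropping, freeze the liquid promptly at −20°C, and put that liquid into the kit's first step within a month.

The wallaby's cells sit on the outside, and shaking releases them far better than soaking. Freezing droppings whole to shave later can cost you most of your SNPs, however fresh they were. Evidence across species is lacking, so check uncalled loci and agreement between duplicates from a few wallabies first.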